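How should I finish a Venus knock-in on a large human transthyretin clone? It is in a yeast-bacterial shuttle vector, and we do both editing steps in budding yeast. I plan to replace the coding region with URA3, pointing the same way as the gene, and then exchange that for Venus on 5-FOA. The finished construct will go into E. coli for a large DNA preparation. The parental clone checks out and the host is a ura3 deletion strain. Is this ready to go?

Go ahead with your URA3 design, and verify both junctions before starting the exchange. There is a known reason to reverse a temporary marker at human transthyretin: an rpsL-kanamycin cassette facing the gene's way can prevent recovery of a stable intermediate in E. coli. Your intermediate carries URA3 and stays in yeast. Bacteria will only receive the marker-free product, so that problem gives you no reason to redesign.

Transform the URA3 fragment with its homology arms and select on medium lacking uracil. Streak positives to single colonies and confirm by PCR that the original coding region is gone. Next, transform the Venus fragment, arranged to read in the gene's direction. Allow nonselective outgrowth so that existing Ura3 protein is diluted, then plate on 5-FOA while maintaining selection for the vector.

Screen those colonies too, since URA3 mutations and deletions also confer resistance. Finally, transfer a correct construct into E. coli, check its restriction pattern by pulsed-field electrophoresis, and sequence Venus and its junctions before making your large preparation.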